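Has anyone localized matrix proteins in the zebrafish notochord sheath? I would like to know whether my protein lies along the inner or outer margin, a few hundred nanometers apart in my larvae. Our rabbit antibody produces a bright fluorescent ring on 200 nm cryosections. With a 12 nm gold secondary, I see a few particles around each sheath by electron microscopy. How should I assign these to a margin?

A bright ring with only scattered gold can arise when primaries bind within dense matrix and the fluorescent secondary follows them, while the bulkier gold conjugate probably stays largely outside. Even thin sections can behave this way, so your few particles may mark only the easiest places to reach.

Before assigning margins, label new sections with a bridging antibody. After the rabbit primary and washes, apply unconjugated goat anti-rabbit IgG. Two to three hours at the concentration used for your fluorescent secondary is a sensible first try. Wash, incubate for two hours with 12 nm gold anti-goat diluted about 1:15, wash again, and fix. This arrangement may offer gold more numerous and better exposed sites. Block with IgG-free BSA, since goat serum would attract the conjugate.

Your margins are far enough apart to tolerate an extra 10–15 nm of linkage. The approach has only narrow, qualitative support, so compare counts per length of sheath with your current staining and with controls omitting the primary or the bridge.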